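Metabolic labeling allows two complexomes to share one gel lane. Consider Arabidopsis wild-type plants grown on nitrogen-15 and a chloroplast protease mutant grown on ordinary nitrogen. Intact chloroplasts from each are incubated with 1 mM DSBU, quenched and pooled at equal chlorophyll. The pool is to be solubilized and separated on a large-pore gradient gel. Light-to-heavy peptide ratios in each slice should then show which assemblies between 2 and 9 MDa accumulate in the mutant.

An isotope ratio can be measured only for protein that reaches the gel. Digitonin seems the natural detergent for delicate assemblies, but it releases little from chloroplasts already treated with DSBU, and pooling does nothing to restore that loss. Dodecyl maltoside is a poor fallback because it yields mainly species below 2 MDa. Use SDS instead, leaving the cross-links to keep partners attached.

Combine the pool with an equal volume of buffered 2% SDS to reach 1%. After 20 minutes at room temperature, centrifuge for two minutes at 20,000 × g and load supernatant equivalent to 20 µg chlorophyll. Leave Coomassie out of the sample, and substitute 0.1% SDS for it in the cathode buffer. The detergent provides the charge for migration.

Process a second pool that never received DSBU in the same way, to test whether the high-mass signal requires cross-linking. Because the procedure has had only limited testing, confirm recovery from summed iBAQ intensities and cross-link counts in the target slices before interpreting ratios. Report all masses as apparent.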